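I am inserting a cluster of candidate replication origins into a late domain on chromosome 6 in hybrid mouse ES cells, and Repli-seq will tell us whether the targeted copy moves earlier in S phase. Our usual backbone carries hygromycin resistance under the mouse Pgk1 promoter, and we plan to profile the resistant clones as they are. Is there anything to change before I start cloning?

Keeping the usual backbone is the natural first choice, but swap its promoter for human PGK and confirm the species by sequencing. Mouse PGK can pull a late domain earlier even with a short marker, which would look just like working origins. The human version usually leaves timing alone, provided its transcript is short, terminated and not directed into a long gene. Direct comparative evidence is limited to a single locus, so target the marker without the origins to your site too, and confirm that any shift stays within replicate variation.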